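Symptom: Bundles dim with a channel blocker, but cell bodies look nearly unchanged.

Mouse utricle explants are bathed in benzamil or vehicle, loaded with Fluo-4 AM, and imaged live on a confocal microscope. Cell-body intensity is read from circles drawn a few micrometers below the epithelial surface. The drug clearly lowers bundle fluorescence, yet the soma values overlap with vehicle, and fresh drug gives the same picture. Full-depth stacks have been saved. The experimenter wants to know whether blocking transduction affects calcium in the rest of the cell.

Likely cause: The circles sit beneath the cuticular plate, where mitochondria and endocytic vesicles appear to accumulate dye. This punctate signal persists without transduction. Loading for 15 minutes at room temperature lessens it but does not remove it.

If a fraction f of control fluorescence is trapped and the true cytosolic ratio is r, you measure f + (1 − f)r. With f = 0.5, a ratio of 0.5 becomes 0.75. As f approaches 1, the effect disappears.

Remedy: Remeasure in the lower half of the cell.

1. Confirm that the stacks reach the basal poles and that somata are unsaturated. An exposure chosen for bundles may be too high, in which case you need new images.
2. Reslice along the long axis of each cell.
3. Draw bundle-to-base intensity profiles for several drug and vehicle cells, and mark the depth that the puncta reach.
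4. Set the top of the box halfway down the soma and the bottom just inside the basal pole. This is the essential correction. If puncta intrude, move the top down, applying one rule to all groups.
5. Reject extremely bright, extruding cells and cells with splayed bundles. Decide by shape, since injury and blockers both dim bundles.
6. Record integrated density if boxes are the same size, or mean intensity if they are not. Divide by the matched vehicle mean.
7. Keep bundle measurements as a separate result.

What to expect: The base can respond despite its distance from the bundle, probably because channel closure hyperpolarizes the cell and shuts basolateral voltage-gated calcium channels. In chick cochlea, basal fluorescence falls by about half or a little more. The size of the effect and the depth of the puncta may differ in mouse utricle, so do not skip the profiles.

Trapping is inferred from how the signal looks and its failure to respond, and these ratios are not calcium concentrations. Check that your boxes are free of puncta before concluding that soma calcium is stable.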